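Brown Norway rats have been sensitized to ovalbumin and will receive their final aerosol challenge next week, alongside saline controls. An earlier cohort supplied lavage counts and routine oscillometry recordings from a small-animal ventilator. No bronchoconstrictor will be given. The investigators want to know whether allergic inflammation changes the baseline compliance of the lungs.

Compliance is a slope, ΔV/ΔP, so its value depends on where the lung starts and how far it travels. Oscillometry samples a small excursion in a lung that already holds air, usually after recruitment inflations that may conceal abnormalities.

A larger excursion seems the natural remedy. However, a loop from 3 to 40 cmH₂O fixes only the starting pressure, and lungs at equal pressure can hold unequal volumes. Removing the gas gives every lung the same origin, which is probably why it reveals so much more. In mice exposed to dust mite, expect a deficit of roughly 3% by oscillometry, 6% by partial loops and 35% from the degassed state.

The procedure follows from that need for a common origin.

1. Collect all other mechanics first, since emptying the lungs is terminal.
2. Ventilate the deeply anesthetized animal with pure oxygen for about five minutes to wash out nitrogen. Occlude the airway for about five more while the blood absorbs the oxygen.
3. Inflate slowly to 40 cmH₂O. Because you began at zero, the delivered volume is total lung capacity (TLC). Leaks or leftover gas break this equality, so check for both.
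4. Deflate to −10 cmH₂O. What remains is residual volume (RV), and TLC − RV is vital capacity.
5. Compute the primary outcome, C = ΔV/ΔP, over one fixed linear window of deflation, around 3–7 cmH₂O. Also express the deflation volume at 10 cmH₂O as a percentage of TLC.

These settings are mouse conventions, and the effect sizes rest on female BALB/c mice in one laboratory. Confirm settings for rats and pilot all three maneuvers within three days of challenge. The pilot's deficit Δ and standard deviation SD give about 16(SD/Δ)² rats per group.

A lower C could reflect fluid in the airspaces, so it does not prove stiffer tissue. Unchanged oscillometry, however precise, leaves C undetermined.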